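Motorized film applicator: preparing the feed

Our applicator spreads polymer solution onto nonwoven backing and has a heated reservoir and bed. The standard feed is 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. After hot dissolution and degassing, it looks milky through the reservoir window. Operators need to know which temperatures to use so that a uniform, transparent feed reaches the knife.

Operators usually turn up the reservoir heater, but this feed separates on heating and is two-phase from 20 °C until the solvent boils.

1. Complete all heating first, since later warmth can undo the clearing.
2. Cool the sealed feed to about −16 °C, because cold favors mixing. The necessary time is unknown, so start with overnight.
3. Bring it back only to room temperature, unopened to exclude condensation.
4. Once it is clear and lump-free, coat immediately with both heaters off. The feed is metastable and stays usable only because demixing resumes slowly.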